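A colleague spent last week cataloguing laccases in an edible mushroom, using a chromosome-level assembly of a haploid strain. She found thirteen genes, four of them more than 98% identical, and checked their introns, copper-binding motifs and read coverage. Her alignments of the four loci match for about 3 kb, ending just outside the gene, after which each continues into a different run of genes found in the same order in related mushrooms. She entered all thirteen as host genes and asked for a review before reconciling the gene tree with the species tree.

Counting every sound gene model as a host paralog is standard, but it can fail because a sound model says little about who carries the gene. When a large DNA virus has integrated repeatedly, a host-like gene within it is annotated once per insertion. Such genes can have introns, perfect motifs and ordinary coverage. The warning sign is a long shared block around the near-identical copies, with the same neighbors recurring at each locus. That calls for identifying the block and comparing its copy number with the number of genes.

Her alignments already settle this. The repeated piece is about 3 kb long and contains only the laccase, and each copy is surrounded by its own conserved fungal neighborhood. Nothing links these loci to a larger element, so building a consensus and searching for viral genes would add nothing. The haploid strain and distinct flanks also dispose of uncollapsed alleles.

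The count of thirteen stands, and she should proceed with the reconciliation. She should be cautious only in dating the four similar copies, since gene conversion can make older duplicates look young.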